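## Luminal labeling without induction

In inducible lineage tracing of the mammary gland, a driver that labels only basal cells in virgins can produce labeled luminal clones after pregnancy, even in mice that never received the inducer. This happens with K14-rtTA/TetO-Cre and the mTmG reporter: lactating mice never given doxycycline carry small GFP-positive luminal clones with no labeled basal neighbors.

The usual reading is that any labeled luminal cell descends from a basal cell marked during the pulse. Here, that reading can turn background into a false claim of bipotency. Be alert whenever a trace runs through pregnancy and the conclusion rests on scattered clones in an unexpected lineage.

## Why clean virgin glands are not enough

The system recombines without doxycycline, so luminal clones can arise without descending from pulse-labeled cells. Neither strictly basal labeling in virgins nor a long washout excludes this.

The likely source is leaky K14 promoter activity during pregnancy. Leak could explain all the luminal clones in induced mice, although rare true basal-to-luminal conversion could also contribute.

## Take never-induced mice through pregnancy

Examine several never-induced mice carrying every transgene alongside induced mice of the same parity and stage, such as lactation day 1. Count luminal clones per amount of epithelium and note whether they have labeled basal neighbors, whose absence favors recombination within the luminal lineage.

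If you find background, the first correction to try is subtracting the never-induced mean from the induced mean, with mice as replicates.

A workable independent approach is to label luminal cells almost completely and look for dilution by unlabeled cells, although dilution alone does not identify their source. The labeled fraction stays stable over three pregnancies in normal glands, but falls when luminal cells lack the receptor Rank, probably through true basal-to-luminal conversion.

## Other drivers and colonies

Leak differs between drivers. The luminal driver K8-rtTA, with the same Cre and reporter, shows no detectable leak in the first pregnancy. Do not assume that either driver's result carries over to other lines, reporters, colonies or later pregnancies. Give each its own matched never-induced control.

## When to claim basal origin

If induced mice have clearly more luminal clones than never-induced mice, exclude luminal labeling during the pulse and confirm with independent tracing before claiming basal origin. If the rates are similar, report the clones as probable leak. If the control is missing, report their origin as unresolved and do not claim basal origin from them.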